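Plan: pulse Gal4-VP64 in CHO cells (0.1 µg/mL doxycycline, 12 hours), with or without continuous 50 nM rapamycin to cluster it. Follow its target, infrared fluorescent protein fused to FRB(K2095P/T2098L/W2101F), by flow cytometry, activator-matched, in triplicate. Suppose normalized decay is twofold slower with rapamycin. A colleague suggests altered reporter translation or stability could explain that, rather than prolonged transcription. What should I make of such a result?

Consider what a newly made reporter molecule experiences. It carries FRB with the K2095P, T2098L and W2101F substitutions, a variant that folds poorly and sends its fusion partner for rapid degradation. This variant still binds rapamycin, however, and binding, together with recruitment of FKBP12, stabilises it. The tag is therefore a drug-controlled degron, and the drug is the one being used to cluster the activator.

Without rapamycin, the reporter is removed quickly, so fluorescence falls soon after transcription stops and the message decays. With continuous 50 nM rapamycin, a concentration expected to give substantial binding, the reporter is protected during the pulse and throughout the chase. It lingers even if the promoter shuts off at exactly the same moment. Only a doubling of its effective lifetime is needed if protein turnover limits the decay, and that is well within what ligand stabilisation can produce. Matching activator levels does nothing to prevent this, and normalising removes differences in starting brightness while leaving differences in lifetime.

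The cell also experiences mTOR inhibition, which reduces translation and slows division. A steady reduction in translation would largely normalise away. Slower dilution could contribute, but for a short-lived reporter it should be secondary to direct rescue of the degron.

The colleague's stability explanation is therefore the likeliest one, and twofold slower decay is not evidence that clustering prolongs transcription. Slower decay would be expected with no transcriptional effect at all. Expressing the same reporter with an activator that cannot cluster, then following its loss after cycloheximide with and without rapamycin, would expose the stabilisation. To test the original idea, measure nascent reporter RNA after doxycycline washout, or repeat with a rapamycin-insensitive degron such as PEST, keeping the non-clustering activator as a control.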